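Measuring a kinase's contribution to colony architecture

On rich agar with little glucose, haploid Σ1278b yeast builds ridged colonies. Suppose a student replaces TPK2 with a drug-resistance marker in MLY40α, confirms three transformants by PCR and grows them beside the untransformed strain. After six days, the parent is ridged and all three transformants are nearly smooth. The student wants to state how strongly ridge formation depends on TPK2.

A mutation shared by parent and knockout can be almost invisible in one and decisive in the other. MLY40α has such a mutation, the RIM15 nonsense change 1216G>T, which turns the normally slight defects of tpk2Δ and mga1Δ into large ones. Every transformant inherits it, so their agreement offers no protection.

To measure TPK2 alone, rebuild the deletion in the nominally congenic MLY41a, after verifying intact RIM15 by sequencing. Score it against MLY41a itself, since MATα brings a small, separate reduction in complexity in this lineage. Expect most ridges to remain.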